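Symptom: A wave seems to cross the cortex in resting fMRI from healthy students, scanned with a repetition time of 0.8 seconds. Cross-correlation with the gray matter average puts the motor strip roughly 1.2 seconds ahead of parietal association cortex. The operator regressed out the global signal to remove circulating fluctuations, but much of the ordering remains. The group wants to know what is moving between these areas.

Likely cause: Nothing needs to move. Parietal vessels probably respond more slowly, so even a simultaneous trigger looks like a wave. That local delay also affects network signals, which global regression leaves behind.

Action: With ample data, extract networks by spatial, then temporal, independent component analysis. Map each network's lags against its own time course. Center these maps and correlate them with the original lag map over shared voxels. Agreement favors response timing over blood transit. Published evidence is mixed, so confirm that agreement holds across your participants.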